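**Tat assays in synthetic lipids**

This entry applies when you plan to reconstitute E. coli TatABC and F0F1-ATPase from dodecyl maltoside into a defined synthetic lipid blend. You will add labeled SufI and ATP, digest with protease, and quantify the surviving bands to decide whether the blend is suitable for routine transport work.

1. Count protected precursor together with mature SufI, because transported protein may remain uncleaved.
2. Check the pH gradient with ACMA and voltage with oxonol. Correct weak energization first, since it powers transport.
3. If transport still fails, try fusing in purified MPIase glycolipid and diacylglycerol, each at 5% of final phospholipid. Octyl glucoside reconstitutions with E. coli lipids require MPIase, though this is not established for your mixture.
4. Compare with diacylglycerol alone to isolate MPIase's contribution. If MPIase restores transport, keep it. Otherwise, revisit the blend and proteins.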